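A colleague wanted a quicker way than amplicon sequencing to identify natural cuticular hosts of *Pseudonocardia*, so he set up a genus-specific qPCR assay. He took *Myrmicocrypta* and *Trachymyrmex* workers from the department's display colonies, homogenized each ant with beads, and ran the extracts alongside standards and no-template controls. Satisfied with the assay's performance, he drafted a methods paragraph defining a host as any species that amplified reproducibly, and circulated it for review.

The assay may be sound, but these samples leave both ants' status unknown. Display colonies can acquire *Pseudonocardia* absent from wild populations, and long-term strain retention in *Acromyrmex* cannot be extended to them. Genus-specific primers also amplify the closely related gut populations that homogenizing releases.

He should preserve young workers and foragers immediately at several field nests, then assay propleural plates and guts separately. Consistent plate amplification above blanks establishes presence. Adequately replicated negative plates support local absence, however strongly the display ants amplify.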